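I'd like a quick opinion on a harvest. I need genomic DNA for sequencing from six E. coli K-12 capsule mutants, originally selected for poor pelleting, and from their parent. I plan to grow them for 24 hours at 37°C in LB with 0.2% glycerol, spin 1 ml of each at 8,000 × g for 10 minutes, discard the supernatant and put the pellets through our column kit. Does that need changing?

Your plan is fine as written. These K-12 mutants do resist pelleting when grown at 30°C in LB with glycerol, and the effect is pronounced at 24 hours. Capsule polymer attached to the cells keeps them suspended under those conditions, so pouring off the supernatant can lose them.

You are growing them at 37°C, and at that temperature these mutants show no such resistance. Their history of selection for poor pelleting therefore gives you no reason to alter the harvest, even with glycerol in the medium and a full day of growth. Your spin is ample for ordinary E. coli cells. You are also after genome sequence, so nothing in the result depends on how slimy the strains look or how strongly they express their capsule genes.

Grow the seven cultures at 37°C as planned, and spin 1 ml of each at 8,000 × g for 10 minutes. Discard the supernatants, resuspend the pellets in the kit's first buffer, and carry on with the usual extraction.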